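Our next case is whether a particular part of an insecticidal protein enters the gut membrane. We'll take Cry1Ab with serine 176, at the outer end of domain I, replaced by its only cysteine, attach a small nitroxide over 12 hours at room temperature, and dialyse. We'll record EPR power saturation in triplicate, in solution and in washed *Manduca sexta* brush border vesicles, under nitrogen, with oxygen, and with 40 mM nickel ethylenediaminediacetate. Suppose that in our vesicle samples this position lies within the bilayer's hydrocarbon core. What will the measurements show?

Power saturation measures how readily a nitroxide relaxes after absorbing microwaves. Collisions with a paramagnetic reagent speed relaxation and raise the power needed for half-saturation. Oxygen is nonpolar and concentrates in the bilayer interior, whereas nickel ethylenediaminediacetate (NiEDDA) is polar and stays mainly in water. The nitrogen measurement supplies the baseline for each sample.

One possible concern is that the cysteine substitution and label misfold the toxin. To change the prediction, they would have to bury the probe in tightly packed protein or aggregates, shielding it from both reagents. Serine to cysteine is a conservative change, however, and a small label near the outside of a helical domain is usually tolerated. Moreover, the position is stipulated to lie in the hydrocarbon core in these very samples, so misfolding would bear on biological relevance more than on the expected signal.

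Another concern is that unbound toxin or free label could contribute a water-exposed component. It would need to be a substantial part of the signal to reverse the pattern, and dialysis and vesicle washing make that unlikely. Any appreciable free label would also be recognizable from its sharp lines.

In solution, the exposed label should therefore show a large increase in half-saturation power with 40 mM NiEDDA and a modest increase with oxygen. In vesicles, the NiEDDA curve should lie close to the nitrogen curve, while oxygen should shift saturation to clearly higher power. After nitrogen subtraction and linewidth correction, the depth parameter, which is the natural logarithm of oxygen accessibility divided by NiEDDA accessibility, should change from negative in solution to positive in vesicles. This reversal is the expected signature of a site in the hydrocarbon core, although a numerical depth would require calibration with spin-labelled lipids.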